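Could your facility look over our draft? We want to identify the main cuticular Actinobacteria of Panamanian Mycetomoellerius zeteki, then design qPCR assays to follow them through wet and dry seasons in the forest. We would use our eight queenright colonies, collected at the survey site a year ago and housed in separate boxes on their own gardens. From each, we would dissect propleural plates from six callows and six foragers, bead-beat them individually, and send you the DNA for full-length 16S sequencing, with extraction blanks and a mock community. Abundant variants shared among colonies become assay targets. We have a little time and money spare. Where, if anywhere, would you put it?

The sequencing design should describe these eight colonies well. Dissecting propleural plates limits gut and garden carryover, bead-beating opens tough actinobacterial cells, and the blanks and mock community address contamination and technical bias in small samples. Callows and foragers cover changes with worker age, while full-length 16S gives about as much resolution as that gene can offer. More workers or deeper sequencing would add little to the identification of abundant variants.

The weaker link is that the assays will be used on forest ants, while every target will come from ants kept in boxes for a year. Most or all of the sampled workers will have been reared in captivity, with steadier humidity, different garden substrate and no fresh contact with forest soil. Separate boxes limit exchange between colonies, and transmission among nestmates may well have preserved a resident Pseudonocardia. Neither protects bacteria that are repeatedly acquired outdoors, however, or prevents shared rearing conditions from favoring the same minor strain in every box. Selecting abundant, shared variants could then select precisely those that thrive in captivity.

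In that case, your controls would pass and the qPCR assays would work, but the survey would omit some of the main forest organisms. Environmentally acquired bacteria may also be the likeliest to change with season. Because qPCR reports only its targets, the survey would give little warning of the omission, and further sampling of the captive colonies cannot tell you how large this risk is.

We would put the spare resources into sequencing freshly collected ants from the survey site before you design primers. Take a few workers from each of about six nests, preserve them on collection, and process them exactly as drafted, covering both seasons if your schedule allows. If the same variants dominate in forest and captive ants, proceed with your planned targets. If they differ, choose the targets from the forest samples.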